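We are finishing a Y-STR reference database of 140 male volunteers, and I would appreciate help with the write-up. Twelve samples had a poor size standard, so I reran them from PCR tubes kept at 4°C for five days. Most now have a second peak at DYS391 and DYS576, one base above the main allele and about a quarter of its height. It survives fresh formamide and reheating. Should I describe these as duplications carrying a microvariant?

Hold those calls, because the peaks probably arose during storage. Residual Taq can extend an A-tailed allele by one more untemplated base at 4°C, and denaturation cannot undo that.

Amplify the twelve again without increasing the enzyme or final extension, since either would aggravate it. Inject immediately and report those profiles. Bring the leftovers to about 3 mM EDTA at once, sparing one untreated portion of each. Kits vary, so rerun both after five refrigerated days. If the longer peak grows only without EDTA, that supports a storage artifact.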